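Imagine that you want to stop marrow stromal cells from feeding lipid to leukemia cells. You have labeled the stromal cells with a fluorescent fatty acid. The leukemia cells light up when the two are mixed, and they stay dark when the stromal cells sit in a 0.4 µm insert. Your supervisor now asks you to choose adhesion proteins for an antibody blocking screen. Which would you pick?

Hold off on ordering antibodies, because you haven't shown that adhesion matters. That insert prevents touching, but it may also trap large vesicles and lipid droplets. Repeat it alongside medium conditioned for a day by washed, labeled stromal cells. Remove the cells at 300 × g for five minutes, keep the floating fat, and apply the medium fresh and unfiltered. If leukemia cells internalize label, and you've excluded stray donors and leftover dye, contact is unnecessary. The disagreement only hints at large carriers, so isolate and image them before choosing targets.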